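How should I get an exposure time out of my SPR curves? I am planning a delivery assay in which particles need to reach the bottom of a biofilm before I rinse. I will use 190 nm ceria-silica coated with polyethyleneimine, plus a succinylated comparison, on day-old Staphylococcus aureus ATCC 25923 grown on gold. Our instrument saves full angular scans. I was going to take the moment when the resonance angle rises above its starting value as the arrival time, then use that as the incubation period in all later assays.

That rule could make your incubation much longer than necessary. In this system the angle goes down for about eight hours with either coating, probably because the base of the biofilm changes structure. The cationic channel climbs above baseline only later, so the crossing time is not a clean measure of first arrival.

Your scans contain an earlier signal. With cationic particles, reflectivity at the dip minimum starts rising while the angle is still heading down, and eventually gains around 0.3. With the succinylated ones it stays level.

To extract it, scan throughout growth and inject after the signals plateau. You can use 100 μg/mL at 37°C and 50 μL/min. Run both coatings and a particle-free channel together. Fit every dip for minimum reflectivity R and angle θ, making sure the export has not rescaled the depths. Work out ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀) from injection time t₀, then take away the particle-free changes to account for growth.

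The crucial step for your purpose is checking what ΔR means. Particles scattering or absorbing at the base are its likely source, but restructuring could raise it as well, and your assay depends on actual arrival. Image all three conditions hydrated at 3–4 hours by confocal microscopy. Calibrate particle brightness first, since succinylated particles may carry less amine-reactive dye if labelled after coating. Fluorescence higher in the film is compatible with flat reflectivity, because the plasmon sees just the bottom 300–400 nm.

Keep a matching SPR run going for 24–48 hours. A late angle gain of about 2° supports accumulation at the base.

If ΔR tracks the basal amount in the images, use its time course to shortlist exposure times. Then set your incubation to the earliest of those at which imaging shows enough particles at the bottom for your assay.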